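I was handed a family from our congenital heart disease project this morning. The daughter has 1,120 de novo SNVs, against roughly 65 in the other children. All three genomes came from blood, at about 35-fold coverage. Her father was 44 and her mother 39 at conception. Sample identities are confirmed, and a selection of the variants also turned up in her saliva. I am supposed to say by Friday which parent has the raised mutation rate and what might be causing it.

A de novo call only tells me that an allele was missing from the parents' blood reads. It could still be in the rest of their cells. If a blood clone with a deletion has largely taken over in one parent, variants inherited on the lost segment will look new. The saliva doesn't help me, because she would carry them there either way, and phasing would point to one parent either way too.

So my first job is a plot of call positions. If most sit in one stretch, I'll calculate each parent's heterozygous-to-homozygous ratio there and set it against our other samples. I'd expect one parent to show few heterozygous sites and an occasional read matching her alleles. I must pull the rejected calls as well, since such reads get sites filtered out. Normal depth won't reassure me, as the loss could be copy-neutral.

Then I'll mask that stretch. If what remains fits ages 44 and 39, I have no evidence of a raised rate in either parent. I'll only look for causes if the excess is genome-wide.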